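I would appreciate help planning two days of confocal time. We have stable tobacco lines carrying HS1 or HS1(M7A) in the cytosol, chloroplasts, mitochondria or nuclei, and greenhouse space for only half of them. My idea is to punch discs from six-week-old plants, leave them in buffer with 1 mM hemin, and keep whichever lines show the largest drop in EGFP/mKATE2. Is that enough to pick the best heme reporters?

Change the treatment before you book, because that screen could rank your lines on noise. Hemin without surfactant can give treated-to-mock values near 1 in every compartment, cytosol included. Limited entry into the tissue is the likely reason, and a stronger bath may not help. Select on responses to altered heme synthesis.

1. Sample the same leaf stage throughout, using several plants per line. Younger leaves carry more labile heme, especially in chloroplasts, which could distort your ranking.
2. The day before the first session, put discs in 20 mM Tris, pH 7.4, with 0, 0.5, 1 or 2 mM 5-aminolevulinic acid (ALA). Keep them dark for about 24 hours. Cells convert this precursor into heme, which quenches EGFP.
3. The day before the second, start fresh discs on 0, 125, 250 or 500 µM gabaculine for 24 hours. It restricts ALA production, so heme falls. Extend the range later if the effect is weak.
4. Sum each channel within each region, divide EGFP by mKATE2, and normalize to that line's mock.
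5. Retain cytosolic, chloroplast and mitochondrial lines whose ratios decline with ALA, climb with gabaculine and show no baseline dependence on expression. Let those curves choose the variant, as weaker binding is not necessarily better.
6. Leave nuclear lines out of the ranking, since that compartment scarcely responds to either compound.

The ratios will not give concentrations, and you need not confirm them by extraction. Total heme may hardly change despite a real labile shift.

The hemin evidence is thin and comes from N. benthamiana discs, and other groups have had mixed results. Check your tobacco by including hemin and its vehicle on a cytosolic line during the ALA session. If ALA alone shifts the ratio, delivery is the probable obstacle.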